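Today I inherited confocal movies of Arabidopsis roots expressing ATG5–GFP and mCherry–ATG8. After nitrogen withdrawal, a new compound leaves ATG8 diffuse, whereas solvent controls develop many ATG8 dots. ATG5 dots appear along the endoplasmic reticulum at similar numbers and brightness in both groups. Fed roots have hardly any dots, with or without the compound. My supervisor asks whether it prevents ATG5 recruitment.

A dot becomes visible when enough molecules gather to stand above the background. That makes a missing dot ambiguous, because protein scattered across tiny membranes looks soluble. Had ATG5 gone diffuse, I would need membrane fractions from matching roots before saying that its recruitment had failed.

But ATG5 is the protein I was asked about, and its dots are still there. They form in the expected place and depend on starvation, so the compound is not simply clumping the reporter. I have no vanished ATG5 signal to account for, and a crude pellet would tell me less about location than these movies do.

I will do the ordinary analysis. I will hide the sample names, apply one detection threshold, measure dots per area and their intensity, and compare groups with each root as a replicate. If that confirms the similarity, I will report that ATG5 is still recruited. For ATG8, I will write only that detectable puncta are lost, since its lipidation is a separate question.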